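A hasty reader, seeing added nitrate only modestly lower a legume's transcripts for the oxygen carrier leghemoglobin, might call the genes insensitive. But routine nutrient solution often contains a little nitrate, enough to begin the repression. The most sensitive genes can be the most understated.

Likewise, acetate seems almost irrelevant to butanediol production by engineered E. coli in medium rich in yeast extract. The bacteria build the product from the extract whether acetate is there or not. Neither experiment has a true zero.

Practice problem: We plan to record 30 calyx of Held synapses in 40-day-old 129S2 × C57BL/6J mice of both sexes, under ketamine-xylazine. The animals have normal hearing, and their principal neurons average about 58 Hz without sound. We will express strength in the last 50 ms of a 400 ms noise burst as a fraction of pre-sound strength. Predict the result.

Start by asking whether the "before" condition is free of the input. If it isn't, you measure only the step from some to more, which can be small even for a powerful input.

| Part | Legume | Bacteria | Calyx |
|---|---|---|---|
| Deliberate input | Test nitrate | Acetate | Sound-driven spikes |
| Existing supply | Routine nitrate | Yeast extract | Spontaneous spikes |
| Control state | May be partly repressed | Already producing | Probably already depressed |

Predict a fraction close to one, easily misread as a synapse that doesn't tire.

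The remedies differ, because a medium can be reformulated, whereas spontaneous firing comes with the animal. Learn these particulars:

- Use C57BL/6J at 30–60 days, with hearing verified. They fire spontaneously at under half the hybrid rate.
- Measure each cell's spontaneous rate, and split the analysis at 20 Hz.
- Allow for only 10–15 of your 30 cells falling below that line. These are the most informative, and should give a fraction near 0.6.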